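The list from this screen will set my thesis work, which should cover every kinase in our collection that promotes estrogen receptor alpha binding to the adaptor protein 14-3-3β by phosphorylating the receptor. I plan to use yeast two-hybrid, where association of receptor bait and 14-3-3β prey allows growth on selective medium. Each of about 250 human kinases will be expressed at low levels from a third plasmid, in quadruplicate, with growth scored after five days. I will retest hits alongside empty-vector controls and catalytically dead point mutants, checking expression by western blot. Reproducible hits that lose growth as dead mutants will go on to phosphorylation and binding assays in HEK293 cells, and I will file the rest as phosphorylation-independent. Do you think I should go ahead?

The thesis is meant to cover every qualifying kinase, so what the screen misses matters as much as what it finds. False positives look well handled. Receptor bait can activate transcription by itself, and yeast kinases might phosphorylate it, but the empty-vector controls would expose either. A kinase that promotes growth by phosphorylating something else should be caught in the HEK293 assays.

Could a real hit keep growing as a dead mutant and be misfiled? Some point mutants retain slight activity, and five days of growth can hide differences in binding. Even a completely inactive mutant is still a protein that can bind things, which matters because the prey is an adaptor with many kinase partners. A kinase touching both 14-3-3β and the receptor could link them without catalysis. Nothing prevents its active form from also phosphorylating the receptor and tightening the association. If the link alone supplies enough reporter for growth, the active and dead plates would look alike, and I would discard a kinase that meets the thesis definition. Low expression might reduce this, but neither quadruplicates nor western blots would reveal it.

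I would go ahead with the screen, using the dead-mutant result only to rank hits. Take all reproducible hits into HEK293 cells, leaving their mechanism undetermined until active kinase has been compared with similarly expressed dead kinase and empty vector. Keep those whose activity increases both receptor phosphorylation and 14-3-3β binding. I cannot predict how many this will rescue, but I am confident that continued growth alone cannot justify excluding them.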